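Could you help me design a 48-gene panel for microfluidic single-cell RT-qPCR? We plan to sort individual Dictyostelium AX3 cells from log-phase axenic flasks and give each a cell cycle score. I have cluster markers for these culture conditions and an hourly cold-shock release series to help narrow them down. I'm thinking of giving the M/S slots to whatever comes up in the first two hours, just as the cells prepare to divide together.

Your panel is fixed once you order it, so those first two hours would determine everything you can detect. In unsynchronized AX3, cytokinesis markers are enriched for genes peaking at 5–7 h, before the second division at roughly 8 h. Only a few appear to rise at 1 h, although that comes from a lone time course with no formal tally.

Before ordering, graph your candidates, known mitotic genes and ribosomal protein genes against division counts. Group genes by peak hour and run hypergeometric tests for overlap with each cluster's markers. Take late-G2/M/S assays from the cluster matching 5–7 h, confirming its mitosis or cytokinesis annotations. Take growth assays from the translation-rich cluster matching 3 h.

For the score, try genes significantly higher at 5–7 h than at 3 h, omitting the 0–2 h samples. Its accuracy is unknown, so test it on cells staged by PCNA reporter and time since division. Because the 1 h group also includes replication and segregation genes, reserve a few separate assays for those. If your graph agrees, give most division slots to 5–7 h.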